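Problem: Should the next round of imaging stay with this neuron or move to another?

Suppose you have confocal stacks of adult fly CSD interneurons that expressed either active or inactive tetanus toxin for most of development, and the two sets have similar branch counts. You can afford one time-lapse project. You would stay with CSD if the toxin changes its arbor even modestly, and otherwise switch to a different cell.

The usual response is to read matching counts as no effect and switch cells. However, two groups also match when both have moved away from normal together. In this neuron, long expression of the inactive toxin can change branching slightly. That rests on a passing observation of one stock, with no established cause, size or direction, so you cannot correct your counts for it.

Repeat the experiment with both toxin lines and a third genotype that has the same driver and reporter but no toxin. Decide beforehand how large a change would justify the project. Rear the flies together, hide their genotypes, and count dendritic and terminal branch points separately in singly labeled cells, because opposite changes can cancel in a total. Put a confidence interval on the difference between each pair of groups.

Stay with CSD if the active line differs meaningfully from reporter-only flies, remembering that a change shared by the inactive line cannot yet be credited to blocked release. Collect more cells if the intervals are too wide to tell. Switch if they exclude every change worth pursuing.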